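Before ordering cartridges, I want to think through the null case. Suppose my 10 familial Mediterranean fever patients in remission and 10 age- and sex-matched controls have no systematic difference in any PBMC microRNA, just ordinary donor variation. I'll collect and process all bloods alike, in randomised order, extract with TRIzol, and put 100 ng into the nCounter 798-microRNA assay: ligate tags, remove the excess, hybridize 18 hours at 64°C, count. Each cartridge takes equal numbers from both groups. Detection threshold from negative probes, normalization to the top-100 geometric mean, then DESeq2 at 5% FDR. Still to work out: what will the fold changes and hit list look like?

The log2 fold changes should scatter around zero, and the hit list at 5% FDR will most likely be empty.

Perhaps 150–300 of the 798 microRNAs will clear the detection threshold. With ten donors per group, the standard error of a log2 fold change is about 0.45 times the between-donor standard deviation. Taking that deviation as roughly 0.5 log2 units for a well-expressed microRNA gives an error of about 0.22, so most such estimates will lie within about 1.35-fold in either direction. A few highly variable or low-count microRNAs may approach or exceed twofold by chance, with correspondingly wide uncertainty.

Could the assay itself create differences? Ligation and hybridization efficiencies vary considerably between sequences, but each microRNA is compared with itself across donors, so its bias cancels. To generate a systematic difference, a technical effect would have to track patient status. Here, handling is identical, processing order is randomised, and every cartridge is balanced. Top-100 normalization could shift one group if its abundant microRNAs differed overall, but under this null they do not. Technical variation therefore adds some scatter without favouring either group.

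If 250 microRNAs are tested, roughly 12 should have unadjusted p-values below 0.05, although correlation between microRNAs will make that number vary. The p-value histogram should be approximately flat. The smallest value will typically be a few thousandths, whereas a lone hit would need about 0.0002 to survive Benjamini–Hochberg correction. When every null hypothesis is true, controlling FDR at 5% also limits the chance of any hit to about 5%, though DESeq2 can be somewhat liberal at this sample size.

I should expect a low, roughly symmetrical volcano plot, about a dozen nominal differences that disappear on correction, and only occasionally a stray adjusted hit.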